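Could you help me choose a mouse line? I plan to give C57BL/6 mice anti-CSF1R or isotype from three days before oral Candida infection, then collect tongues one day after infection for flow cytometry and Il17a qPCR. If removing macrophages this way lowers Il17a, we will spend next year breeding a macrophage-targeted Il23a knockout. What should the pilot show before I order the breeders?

It must show which cells you removed. This treatment depletes the tongue's Langerin⁺ dendritic cells, while total Langerin⁻ macrophage-like cells show no clear decline, so you could breed the wrong knockout. Judge dosing by the Langerin⁺ loss.

Within live CD45⁺CD11c⁺MHCII⁺ cells, compare absolute numbers of Langerin⁺ cells, Langerin⁻Ly6C⁻CCR2⁻ residents and Langerin⁻Ly6C⁺CCR2⁺ recruits against infected isotype controls. Add uninfected mice with and without antibody, because recruits can lose those markers.

If residents also fall, keep both lineages as candidates. If they hold, prioritize the dendritic cells. Either way, test a Langerin-specific depletion before ordering breeders.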